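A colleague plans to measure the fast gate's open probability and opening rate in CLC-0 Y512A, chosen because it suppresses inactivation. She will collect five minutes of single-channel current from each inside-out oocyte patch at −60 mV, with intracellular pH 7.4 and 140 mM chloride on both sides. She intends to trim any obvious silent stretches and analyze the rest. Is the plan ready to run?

The trimming needs to change. Y512A still closes both pores frequently, and some of these closures last under 200 ms, merging with the tail of the roughly 10 ms fast closures. Trimming by eye leaves them in and can pull down both of her estimates. They are likely to be slow gating, since acidic pH promotes inactivation and enlarges that tail, but an extra closed state within each pore remains possible.

She should idealize a 100 Hz filtered copy into three levels and delete every zero-current event over 50 ms, from total time as well. Then Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), using the remaining times with zero, one and two pores open.

This sacrifices under 1% of fast closures if they average 10 ms, which she should confirm. The threshold is serviceable without being a proven optimum, and shorter slow closures survive it. She should report the fraction of time removed and Po at thresholds from 40 to 100 ms.

I recommend switching to C212S, which has essentially no closures beyond 100 ms here, and applying the 50 ms rule whichever mutant she uses.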